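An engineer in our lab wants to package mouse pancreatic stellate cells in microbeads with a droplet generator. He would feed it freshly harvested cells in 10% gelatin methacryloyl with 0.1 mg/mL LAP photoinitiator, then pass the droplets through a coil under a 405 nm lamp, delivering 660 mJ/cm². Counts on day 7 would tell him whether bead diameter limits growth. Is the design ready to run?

Before harvesting, he should incubate the cells with 5 mM N-acetylcysteine, an antioxidant, for two hours at 37 °C and wash them three times. LAP with this much light kills mouse pancreatic stellate cells and halts their division, so low counts could be wrongly blamed on cramped beads. Pretreatment improves their one-week survival in cast gels without preventing every death, though the gain in droplets could differ. He should encapsulate promptly, compare live/dead staining, counts and shape against unpretreated beads on days 1 and 7, and study diameter using pretreated cells.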